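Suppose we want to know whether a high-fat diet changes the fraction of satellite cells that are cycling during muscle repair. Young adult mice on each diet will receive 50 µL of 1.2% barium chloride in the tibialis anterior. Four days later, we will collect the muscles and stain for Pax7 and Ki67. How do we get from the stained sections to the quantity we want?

Each section contains N detectable Pax7-positive cells, of which K also carry Ki67. The cycling fraction is therefore K/N, and it describes the population present at collection. At 18 hours, that population would be a small remnant, because 50 µL depletes it far more than 10 µL does. Our collection is on day four, however, when proliferation is similar after either volume. Shrinking the injection would thus bring no advantage for K/N, while risking uninjured patches. Keep 50 µL, calculate K/N for each mouse, and compare the diets.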